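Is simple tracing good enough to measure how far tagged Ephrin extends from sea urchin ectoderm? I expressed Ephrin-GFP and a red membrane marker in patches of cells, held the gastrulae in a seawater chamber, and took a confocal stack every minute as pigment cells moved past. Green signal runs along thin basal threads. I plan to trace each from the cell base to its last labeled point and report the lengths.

Your pigment cells were moving, so these embryos were alive and unfixed. Ephrin's reach gets underestimated when methanol or routine formaldehyde destroys those threads, called cytonemes, which is why immunostaining them calls for fixation in PIPES, EGTA and magnesium buffer (PEM). Your samples never went through a step that could cause that loss.

Go ahead and trace in three dimensions, using the red channel to follow each thread and a consistent green threshold to set its endpoint. Summarize by embryo, and report the lengths as those of the tagged protein.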